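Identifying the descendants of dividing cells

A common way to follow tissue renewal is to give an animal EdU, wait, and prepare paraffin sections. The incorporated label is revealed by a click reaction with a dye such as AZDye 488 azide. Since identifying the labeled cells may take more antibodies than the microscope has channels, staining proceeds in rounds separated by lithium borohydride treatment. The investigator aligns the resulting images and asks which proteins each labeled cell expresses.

The order of the rounds determines whether this question can be answered. Borohydride, at 1 mg/mL for 15 minutes, readily inactivates Alexa Fluor 488 on antibodies, which suggests that the green channel can always be recycled. Yet AZDye 488 clicked onto EdU stays bright after repeated treatments. Any nuclear marker subsequently imaged in green will seem to be present in nearly every labeled cell.

Two designs avoid the error. The simpler gives EdU sole use of green from the click onward. If an antibody requires green, image it first with a bleachable dye, bleach it, verify that it has disappeared, and then perform the click. Previous exposure to borohydride does not noticeably weaken EdU detection.

Persistence has been described only qualitatively, in paraffin-embedded mouse tissue, so measure it in each new preparation. Photograph the section before and after bleaching at identical settings, prior to restaining, and calculate:

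Residual fraction = (post-bleach intensity − background) / (pre-bleach intensity − background).

Without evidence of removal, double positives in a reused channel cannot be interpreted, and the marker must be restained in another color.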